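Bafilomycin has a simple job: it blocks the last step of cellular recycling, so that researchers can measure how much material piles up. But it also raises a signal that starts recycling, probably through reactive oxygen species. Well-fed cells given the drug are therefore a raised baseline, against which starvation's effect looks too small.

The general hazard is that a reagent added to expose a living process also acts upon it.

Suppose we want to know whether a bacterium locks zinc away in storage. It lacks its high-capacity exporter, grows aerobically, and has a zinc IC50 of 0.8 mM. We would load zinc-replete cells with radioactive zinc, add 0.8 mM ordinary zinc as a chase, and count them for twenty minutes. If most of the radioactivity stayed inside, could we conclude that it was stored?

The chase, like bafilomycin, is both instrument and treatment. At a concentration that halves growth, it can overload these cells and slow the label's departure, probably by inhibiting them or crowding labeled atoms away from exporters. Freely exchangeable zinc could then pass for stored zinc. Even total export need not have fallen, since the counter sees only the labeled share.

The chase must therefore be interpreted as a dose. Repeat at 0.08 mM, a tenth of the IC50, and at an intermediate level, keeping a large excess over tracer. Measure total cellular zinc by mass spectrometry before and after. If stronger chases leave more label inside while total zinc soars, treat them as overload, and investigate storage only at the lower dose.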